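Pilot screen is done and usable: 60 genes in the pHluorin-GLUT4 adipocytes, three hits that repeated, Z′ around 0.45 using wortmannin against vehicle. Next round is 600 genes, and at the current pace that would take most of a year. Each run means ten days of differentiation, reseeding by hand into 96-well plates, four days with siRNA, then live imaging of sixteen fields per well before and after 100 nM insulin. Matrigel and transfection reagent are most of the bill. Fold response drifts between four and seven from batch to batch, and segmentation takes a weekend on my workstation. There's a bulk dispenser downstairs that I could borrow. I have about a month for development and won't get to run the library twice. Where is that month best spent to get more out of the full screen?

First check that the reporter detects knockdowns. Tagged GLUT4 can respond to wortmannin yet miss effects on endogenous GLUT4, and three hits don't reveal what you missed. This may vary by construct, so knock down about ten regulators, including Rab10, Stx16 and Trarg1, in reporter and parental adipocytes at 0, 1 and 100 nM insulin. Stain parental surface GLUT4 live and cold (LM048 for mouse), and transferrin receptor in both. If only GLUT4 disagrees, screen parental cells by antibody and retest pilot negatives.

Start staggered differentiations now. Alongside, spend two weeks optimising density and reverse transfection in 384-well plates, dispensing slowly and keeping the buoyant adipocytes mixed. That cuts reagents about fourfold and fits each replicate into one batch. If pilot hits survive reanalysis with four to six fields, image fewer.

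Finally, rehearse with your hits and scattered non-targeting controls. Match insulin addition to imaging order and normalise within plates. If validated hits fail, keep 96-well plates with the dispenser.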